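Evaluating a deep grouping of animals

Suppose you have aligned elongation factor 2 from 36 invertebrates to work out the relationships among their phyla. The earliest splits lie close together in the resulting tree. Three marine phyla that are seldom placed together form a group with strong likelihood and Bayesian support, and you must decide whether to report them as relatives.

Most people would drop the longest branches and see whether the group survives. Yet moderately fast lineages may still cluster, stranding slow ones together through ancestral similarity. Instead, rank divergence without consulting the tree. Count each sequence's private changes at otherwise conserved positions, and see which branches capture 100 random sequences introduced individually into parsimony searches. Discard those capturing 5% or more, then repeat, about four times in all. If the three phyla keep scoring lowest, these data cannot separate kinship from artifact, whatever the support. Seek evidence from other genes.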